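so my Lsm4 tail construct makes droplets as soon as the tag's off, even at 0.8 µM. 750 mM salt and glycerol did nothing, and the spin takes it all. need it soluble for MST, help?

Try arginine, or leave the tag on for MST, with free tag as a control. Lsm4 tails are very prone to self-association, and more salt is unlikely to help. Arginine dissolves some salt-resistant condensates, perhaps by competing for contacts that salt can't screen, though yours needs testing.

If the tag must go:

1. Cleave small aliquots in 150 mM salt and, within an hour, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM. Older droplets dissolve less readily. Compare spun and unspun samples by gel.
2. Cleave in the lowest concentration that keeps it soluble, checking the protease still cuts. Keep that level in every capillary, or droplets may return.
3. Make Lsm4 the labelled partner at 20 to 50 nM and titrate the other protein. Dilute before cleaving, though that alone may not keep it below saturation.
4. Add 0.05% Tween 20 to limit sticking, and compare fluorescence before and after spinning.
5. If it still pellets, try 0.5 to 1 M urea. Both additives can weaken binding, so check against the fusion.

Start from fresh fusion, as old droplets can seed aggregates. Bumpy MST traces mean particles remain.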